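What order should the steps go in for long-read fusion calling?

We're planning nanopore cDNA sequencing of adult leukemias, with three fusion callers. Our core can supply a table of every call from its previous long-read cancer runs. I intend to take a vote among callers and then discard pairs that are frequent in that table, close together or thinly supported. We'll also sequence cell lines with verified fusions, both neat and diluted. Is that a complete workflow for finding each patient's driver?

It needs one more rule: known pathogenic pairs should skip your filters whenever at least two callers report them. Winning the vote doesn't protect a fusion from the next step. If it looks common in the core's table, it gets thrown out as an artifact, real or not. That warning comes from a single pair in a synthetic control, and it isn't established how often it applies to tables like yours. Your cell lines let you check.

First, match calls as unordered gene pairs and compare vote thresholds on the verified fusions. Don't copy the three-vote rule from seven-caller pipelines. For you it would mean unanimity, which sacrifices real fusions.

Next, set the filters. Settings that work for seven callers on pediatric tumor RNA-seq remove pairs in over 10% of past cases, same-strand neighbors under 200,000 bases apart, and calls with no caller reaching four reads. Test these at your long-read depth, and make sure your commonest leukemia driver sits below the frequency limit.

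Then add the exemption. Put single-caller sightings of listed pairs in a separate review queue, and confirm those and any other rescues by an independent assay before reporting.

Now process the neat and diluted lines three ways: without filters, with filters, and with filters plus exemption. Whenever an expected fusion disappears, its table frequency, gene distance and read counts tell you which rule took it. Don't skip this, because the list does nothing for unlisted drivers, and very dilute fusions can be missed even when listed.

If frequency took one, list it and ask which callers produced its old entries. Where one dominates, it is worth trying a table rebuilt from agreed calls. That isn't a proven fix, so rerun all positives with the exemption disabled.

If frequency took none, keep the table, though you have cleared only those pairs. In either case, run your patients with the exemption enabled.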